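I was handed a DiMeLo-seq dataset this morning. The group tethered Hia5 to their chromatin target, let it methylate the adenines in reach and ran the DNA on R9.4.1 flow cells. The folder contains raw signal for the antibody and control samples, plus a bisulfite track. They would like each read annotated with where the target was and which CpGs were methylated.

My instinct is Megalodon all-context, but the CpGs they care about sit among methylated adenines, exactly where that model becomes unreliable. What I need is a caller that tolerates 6mA, and Nanopolish's hidden Markov model does so without even modelling it. I'll use that for CpGs, keeping log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated. Then I'll get 6mA from nanoHiMe in stretches of around 50 bp and pair the results along each read. Published support is sparse, so I'll check the labelled domains against their bisulfite track.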